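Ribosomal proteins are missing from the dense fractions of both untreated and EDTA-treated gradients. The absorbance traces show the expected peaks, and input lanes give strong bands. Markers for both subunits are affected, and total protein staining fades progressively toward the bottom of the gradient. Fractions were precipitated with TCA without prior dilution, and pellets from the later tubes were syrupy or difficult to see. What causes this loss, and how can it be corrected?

The likeliest cause is sucrose interfering with TCA precipitation. Dense, viscous fractions keep fine precipitate from pelleting, and the loose, syrupy pellets are easily lost during washing. Normal traces and fading total protein both fit this explanation.

1. Dilute every fraction at least threefold with cold water, aiming for about 10% sucrose or less.
2. Add sodium deoxycholate to 0.02% as a carrier and leave for 15 minutes.
3. Add TCA to a final 10-15% and incubate on ice for at least an hour.
4. Spin at 16,000 g or more for 30 minutes at 4°C, with hinges outward to locate the pellets.
5. Wash twice with cold acetone, respinning each time. If a pellet remains syrupy, rinse it with cold 10% TCA and repeat the washes.
6. Dry briefly and heat in sample buffer, adding a little Tris base if it turns yellow.

To confirm the fix, spike equal amounts of lysate into light and heavy sucrose, precipitate with and without dilution, and compare against directly loaded lysate. If recovery stays uneven, use methanol/chloroform on diluted fractions, or precipitate overnight with ethanol at -20°C.

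The densest EDTA fractions should remain largely empty even after correction, because EDTA dissociates polysomes into subunits. Judge recovery there using the untreated gradient.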